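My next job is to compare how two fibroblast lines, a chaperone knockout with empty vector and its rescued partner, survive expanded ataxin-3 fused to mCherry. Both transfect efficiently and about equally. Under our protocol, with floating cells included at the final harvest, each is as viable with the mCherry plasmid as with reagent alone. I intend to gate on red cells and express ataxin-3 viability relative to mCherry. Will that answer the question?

The thing that would stop me is a tag that kills one of the lines. SerpinB2-knockout mouse fibroblasts carrying an empty GFP vector have that trouble: mCherry alone harms them, while their rescued counterparts tolerate it. Dividing by the tag there removes shared toxicity and its rescue from view, so everything has to be referred to reagent-only wells.

My tag, though, leaves viability at the reagent-only level in both of the exact lines I am comparing. That holds at my harvest time, with floaters counted and enough cells transfected for harm to show. There is no control toxicity for the division to conceal.

That makes mCherry the better baseline. Those wells receive DNA and express a protein, and I can gate them on red fluorescence just as I gate the test wells. Reagent-only wells offer none of that matching.

I'll keep the protocol as it is, divide ataxin-3 viability by mCherry viability within each line, and compare the two ratios across independent transfections.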